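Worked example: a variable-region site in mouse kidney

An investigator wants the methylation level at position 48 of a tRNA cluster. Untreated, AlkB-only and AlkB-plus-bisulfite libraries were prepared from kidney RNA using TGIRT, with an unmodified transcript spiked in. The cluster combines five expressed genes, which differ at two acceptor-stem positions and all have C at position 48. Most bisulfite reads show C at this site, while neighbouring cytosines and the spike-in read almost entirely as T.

Pooled counts can mislead when some cluster members encode U at the queried position. A modified uridine, typically acp3U in the D-loop, survives AlkB and can be read as C after TGIRT copying. Here all five expressed genes encode C48, so no uridine-bearing member exists to contribute such reads. The ordinary calculation is appropriate.

In the general expression, retention ≈ f·m + (1−f)·e, f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is the rate of reading U as C. With f equal to 1, retention estimates m directly. Proceed as follows.

1. Collect the bisulfite reads covering position 48, keeping all five genes together. Their acceptor-stem differences do not affect this calculation, and there is no need to separate them unless gene-specific levels are wanted.
2. Look at the same position in the untreated and AlkB-only libraries as routine quality control. It should read as C in both, since m5C pairs normally during reverse transcription. Mismatches that disappear with AlkB would point to another modification, such as m3C.
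3. Confirm conversion. The spike-in shows that the chemistry worked, and the converted neighbours show that this part of the folded tRNA was accessible. A run of retained Cs through the adjoining stem would have raised concern, but none is seen.
4. Calculate C/(C+T) for each biological replicate. No adjustment for dilution or uridine misreading is required.
5. Consider the location. Position 48 is an established m5C site, and it lies far from the 5′ end, where trimming leading Ts can distort counts.
6. Report the mean retention, its spread across replicates, the coverage and the background non-conversion rate.

The investigator can call m5C48 and give the pooled retention as the estimated methylation level of the cluster.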